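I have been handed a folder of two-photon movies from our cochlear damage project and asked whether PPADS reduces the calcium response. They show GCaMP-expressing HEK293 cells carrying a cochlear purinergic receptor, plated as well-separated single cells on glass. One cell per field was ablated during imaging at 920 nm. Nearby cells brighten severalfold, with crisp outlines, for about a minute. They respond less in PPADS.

Could this brightening arise without the indicator? That would worry me in excised cochlear epithelium, where damage can produce a dim, minute-long, PPADS-sensitive glow, presumably because shrinking supporting cells alter the tissue's optics. There I would need identically ablated tissue lacking GCaMP.

These are isolated cells on glass, however, so there is no epithelium in the light path. I can read their large, sharply outlined responses as calcium. I will outline each cell, subtract background, calculate ΔF/F₀ against the pre-ablation baseline, and compare peaks with and without PPADS across independent cultures.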